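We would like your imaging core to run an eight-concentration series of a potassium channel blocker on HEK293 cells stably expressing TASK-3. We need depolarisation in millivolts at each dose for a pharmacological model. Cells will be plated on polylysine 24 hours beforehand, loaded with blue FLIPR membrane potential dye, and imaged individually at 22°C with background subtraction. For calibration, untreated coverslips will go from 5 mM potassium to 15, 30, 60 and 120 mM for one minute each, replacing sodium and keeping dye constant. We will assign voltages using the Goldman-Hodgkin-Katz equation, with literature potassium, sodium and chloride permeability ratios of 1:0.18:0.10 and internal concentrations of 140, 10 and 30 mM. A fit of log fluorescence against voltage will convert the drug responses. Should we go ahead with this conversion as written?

The conversion depends on the dye reporting voltage similarly in both treatments, and on the calibration voltages being correct.

The optical side looks reasonable. Dye concentration is constant, background is subtracted, and this dye responds within seconds to tens of seconds, so one-minute steps should be adequate. Replacing sodium with potassium preserves osmolarity. The blocker could interact with the dye, although nothing stated suggests that it does.

The voltages, however, are assumed. Taking external sodium as 140 mM and chloride as 150 mM, the proposed ratios give a resting potential of 25.4 × ln[(5 + 25.2 + 3)/(140 + 1.8 + 15)] = −39 mV. That is plausible for parental HEK293 cells. These cells, though, express TASK-3, a potassium channel open at rest, which should pull them towards the potassium equilibrium potential of 25.4 × ln(5/140) = −85 mV. A sodium permeability that is 18% of the potassium permeability is unlikely to describe them.

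At 120 mM potassium, the proposed equation gives 25.4 × ln[(120 + 4.5 + 3)/(140 + 1.8 + 15)] = −5 mV, while a purely potassium-selective membrane gives 25.4 × ln(120/140) = −4 mV. The same fluorescence change would therefore be labelled 39 − 5 = 34 mV when it could represent as much as 85 − 4 = 81 mV.

A good fit would not reveal this error, since either set of voltages could yield a smooth curve. Reporting changes from baseline would not remove it, because the slope itself is affected. Weak TASK-3 expression could make the ratios roughly right, but that has not been established, and substituting the Nernst equation would merely assume the opposite extreme.

The conversion should not go ahead as written. Keep the imaging protocol, but measure membrane potential by perforated-patch current clamp in this line at 22°C, in the five calibration solutions with dye present, and fit fluorescence against those values. The original conversion is very likely to understate depolarisation, plausibly about twofold, although the size of the error remains uncertain until the voltages are measured.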